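A microbiologist restoring deleted genes would assume that normal growth requires normal amounts of their products. Yet *Mycobacterium marinum* given back esxB and esxA can grow well inside amoebae with no EsxA detectable by blot, probably because a trace suffices. An undemanding outcome can conceal a large deficit.

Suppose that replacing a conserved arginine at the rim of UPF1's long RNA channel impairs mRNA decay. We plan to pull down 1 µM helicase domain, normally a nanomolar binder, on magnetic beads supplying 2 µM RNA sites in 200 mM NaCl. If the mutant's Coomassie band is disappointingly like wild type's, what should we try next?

This test also asks little of its subject, and output near its ceiling barely follows activity. The band corresponds to bacterial growth, and affinity to EsxA supply. Raising the dissociation constant from 10 to 100 nM would lower binding only from 99% to 92%, so we might wrongly dismiss an RNA-binding defect.

Losing one peripheral backbone contact can leave a strong band despite a severe cellular phenotype, probably because the other contacts hold and the reagents are concentrated. Laboratories report mixed results, so test that explanation next. Titrate both proteins against trace RNA in a gel shift, starting well below the wild-type dissociation constant, and compare the concentrations giving half-maximal binding.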